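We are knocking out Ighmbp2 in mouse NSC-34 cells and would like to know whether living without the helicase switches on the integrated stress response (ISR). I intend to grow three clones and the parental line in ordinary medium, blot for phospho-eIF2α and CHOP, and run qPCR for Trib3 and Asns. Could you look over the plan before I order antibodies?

Your bands and transcripts arise on either side of ATF4 translation: eIF2α phosphorylation promotes it, and target induction follows. In human K562 IGHMBP2 knockouts, ATF4 translation readouts rise modestly with no detectable increase in those markers. That is not established in NSC-34, so check for it.

Give every line a reporter with mApple behind ATF4's upstream open reading frames (uORFs) and separately driven EGFP. Confirm thapsigargin inducibility, then treat all lines with DMSO or 500 nM ISRIB, an ISR inhibitor, for 24 hours. Run flow cytometry on four days, normalizing median mApple/EGFP to same-day parental DMSO and inspecting each color. Also compare TagBFP-tagged Ighmbp2 re-expression with TagBFP alone.

Why the mismatch? Probably chronic phosphorylation is too faint to detect by blot. However, altered reinitiation after the uORFs and lower GFP translation could raise the ratio without extra phosphorylation. These controls cannot settle that, which limits your wording but leaves the experiment unchanged.

If the ratio rises beyond what falling EGFP explains, and ISRIB and re-expression both significantly narrow the gap, write "consistent with a mild ISR."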